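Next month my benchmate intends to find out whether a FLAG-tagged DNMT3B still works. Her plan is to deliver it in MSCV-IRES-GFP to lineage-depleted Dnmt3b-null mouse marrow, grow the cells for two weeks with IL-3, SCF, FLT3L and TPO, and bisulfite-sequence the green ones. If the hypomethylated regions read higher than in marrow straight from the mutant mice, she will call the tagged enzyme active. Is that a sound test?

Most people would start with that same comparison against fresh marrow, but a dead enzyme could pass it. Dnmt3b-null cells grown this way with only an empty vector end up more methylated at those regions than fresh mutant marrow.

She should divide the depleted cells among empty vector, tagged DNMT3B and a wild-type DNMT3A1 positive control, grow them identically, and sort them on the same day. Fresh mutant and wild-type marrow define the regions to score in all three. She should call the tagged enzyme active only if it exceeds the day-14 empty-vector cells.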